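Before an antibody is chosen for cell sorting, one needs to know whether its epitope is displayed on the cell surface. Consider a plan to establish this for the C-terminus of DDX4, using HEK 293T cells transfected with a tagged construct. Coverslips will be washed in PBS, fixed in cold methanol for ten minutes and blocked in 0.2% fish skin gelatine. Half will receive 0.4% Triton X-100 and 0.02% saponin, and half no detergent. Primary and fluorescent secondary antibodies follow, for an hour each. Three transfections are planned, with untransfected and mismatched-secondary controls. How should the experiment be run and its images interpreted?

The comparison depends on the cells without detergent having intact plasma membranes, so the first question is whether they survive fixation sealed. They will not. Cold methanol extracts membrane lipids as it precipitates proteins, and ten minutes is a standard way to permeabilize cells. Antibody will reach cytoplasmic DDX4 in both halves of the experiment, and transfected cells should stain with or without detergent, whether or not any C-terminus faces outward. The untransfected and mismatched-secondary controls would look clean, since they test specificity and say nothing about access. Three transfections would simply reproduce the ambiguity.

Images from the protocol as written can therefore show expression, but cannot establish surface display. Instead, apply the primary antibody to live cells at 4 °C, wash, fix in paraformaldehyde and add the secondary. Include a fixable viability dye and an antibody against an abundant cytoplasmic protein during the live staining, with permeabilized coverslips alongside as positive controls. Call the epitope surface-exposed only if it outlines transfected cells that exclude both the dye and the cytoplasmic antibody.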